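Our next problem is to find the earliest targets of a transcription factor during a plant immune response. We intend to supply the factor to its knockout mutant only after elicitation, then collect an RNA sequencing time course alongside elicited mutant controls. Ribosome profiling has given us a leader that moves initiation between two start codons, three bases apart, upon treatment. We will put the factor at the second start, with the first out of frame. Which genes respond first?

You can only answer that if the factor is absent at time zero. In this construct, some ribosomes will probably pass the first start and make it all along. Its targets may then be active before you treat, and your list of early genes will mislead you.

So begin at the junction. Keep the whole leader, and give the first start a strong Kozak context, adenine-rich with a purine at minus three. Then add 15 spacer nucleotides between the starts as well. With three native bases and one frameshifting base, you have 19. Do both, because either alone can let protein through. Make sure you introduce no further start, and no stop in the decoy frame before the factor begins.

Will it still turn on? It can, since elicited bypass need not depend on a weak first start or on native downstream coding sequence. We know this for just one leader, however. Verify that your protein is undetectable at rest and rises without its mRNA rising, and then collect your time course.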